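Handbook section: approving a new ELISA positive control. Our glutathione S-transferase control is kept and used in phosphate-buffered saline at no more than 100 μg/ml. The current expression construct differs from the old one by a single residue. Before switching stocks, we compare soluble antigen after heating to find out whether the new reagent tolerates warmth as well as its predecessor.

1. Test in saline alone. A crowder such as Ficoll can expose hidden defects relevant inside cells, but this reagent only encounters dilute buffer.
2. Heat both proteins together at stock concentration for two hours across 37–70°C, in triplicate, so that exposures match.
3. Chill and spin at 10,000 × g for 20 minutes to remove precipitate.
4. Normalise supernatant ELISA readings to each protein's 4°C control to cancel detection differences.
5. Compare fitted midpoints with confidence intervals, and switch stocks if a meaningful drop is excluded.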